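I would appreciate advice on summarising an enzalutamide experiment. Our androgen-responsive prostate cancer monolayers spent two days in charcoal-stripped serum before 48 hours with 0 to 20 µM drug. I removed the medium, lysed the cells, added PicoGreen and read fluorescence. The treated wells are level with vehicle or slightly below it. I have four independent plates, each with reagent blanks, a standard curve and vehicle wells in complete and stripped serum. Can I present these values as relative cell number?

Your signal arises when PicoGreen binds double-stranded DNA released from the cells. More cells supply more DNA, and within the assay's working range fluorescence rises in proportion. So yes, the ordinary analysis applies.

Fluorescence can mislead with this drug and culture schedule when the dye is resazurin, sold as alamarBlue. Living cells must reduce that dye, and enzalutamide or abiraterone acetate can increase the amount reduced per cell, pushing the reading above vehicle without any growth. You lysed your cells and stained their DNA, so their reducing activity plays no part in your measurement. There is nothing of that kind to correct.

I would proceed in this order.

1. Subtract the reagent blank from the samples and standards on each plate.
2. Check that the samples fall within the linear part of the standard curve, then convert them to DNA per well, allowing for any dilution.
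3. Average the technical replicates at each dose.
4. Calculate relative cell number as treated DNA divided by stripped-serum vehicle DNA from the same plate.
5. Show the complete-serum vehicle separately. Stripping lowers DNA per well on its own, and using complete serum as the denominator would credit that loss to enzalutamide.
6. Plot the four independent values at each dose with their mean and confidence interval. For a formal test, analyse log DNA with plate as a blocking factor and compare doses with vehicle using Dunnett's procedure.

A flat or gently falling response is plausible after only 48 hours in cells already deprived of androgen. Report it as little change or a modest decrease, according to the intervals, and do not force an IC50 from a curve that never approaches half of control. Label the axis "Relative cell number (DNA content)". A small decrease could reflect slower division or cell loss, so reserve any statement about death for a dedicated assay.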